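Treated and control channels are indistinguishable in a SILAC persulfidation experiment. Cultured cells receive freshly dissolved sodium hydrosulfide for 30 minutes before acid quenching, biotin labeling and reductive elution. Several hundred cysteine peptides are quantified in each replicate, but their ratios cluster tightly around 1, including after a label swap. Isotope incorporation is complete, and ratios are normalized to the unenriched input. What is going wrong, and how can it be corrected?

Most likely, the donor is producing very little persulfidation. A brief sulfide pulse can leave almost every site unchanged, and untreated cells yield plenty of peptides, so a long list does not show induction. Hydrosulfide cannot react directly with reduced thiols, so it needs oxidized cysteines or conversion to polysulfides. Fresh solutions contain relatively little polysulfide, and H₂S escapes from dishes within minutes. Try 50 to 200 µM Na₂S₂ or Na₂S₄ for 10 to 30 minutes in serum-free medium, checking viability. Responses to sulfide salts vary between labs and cells, so check yours by measuring total persulfidation, including exposures of an hour or more.

The other possibility is that background dominates the eluate. Ordinary thiols are biotinylated too, and reduction releases any peptides disulfide-linked to them, along with nonspecifically bound material. Digest before capture, wash with 1 M NaCl, urea and 20% acetonitrile, and elute with 10 mM TCEP. Keep DTT and TCEP out of all earlier steps, and label each channel under denaturing conditions before mixing to prevent sulfur exchange.

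To distinguish these, compare vehicle against three samples: polysulfide-treated cells, polysulfide-treated lysate, and lysate reduced and cleaned up before labeling. If the cells respond, the assay works and the donor was the problem. If only the lysate responds, adjust delivery and timing. Peptides that survive prereduction undiminished are background, and if even treated lysate stays flat, troubleshoot labeling and capture.

Also check the raw ratios, because median centering the eluates can erase a global increase. If enrichment remains unreliable, use a dimedone switch gel to establish a response before spending more instrument time.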